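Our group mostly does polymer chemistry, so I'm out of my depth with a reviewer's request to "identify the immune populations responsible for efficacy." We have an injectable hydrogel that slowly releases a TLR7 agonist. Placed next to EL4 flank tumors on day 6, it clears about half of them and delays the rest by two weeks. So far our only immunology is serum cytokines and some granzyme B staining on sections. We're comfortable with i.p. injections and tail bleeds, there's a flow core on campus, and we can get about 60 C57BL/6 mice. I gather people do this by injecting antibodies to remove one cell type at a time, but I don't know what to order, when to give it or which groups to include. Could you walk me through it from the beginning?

You have the right idea. I'd deplete CD8 T cells, CD4 T cells and NK cells separately and see which loss stops the gel working.

1. Order in vivo grade, low-endotoxin, azide-free antibodies from a supplier such as Bio X Cell or Leinco. You need anti-CD8 (clone 2.43), anti-CD4 (GK1.5), anti-NK1.1 (PK136) and an irrelevant rat IgG2b isotype control (LTF-2). About 25 mg each is enough, or 50 mg for the isotype, which covers two groups. PK136 is mouse IgG2a, so ideally add its control, C1.18.4, to the isotype injections.

2. Have the core stain your EL4 cells for CD4, CD8 and NK1.1 using those clones, with splenocytes as a positive control. EL4 is a T cell lymphoma and stocks vary, so an antibody could attack the tumor directly and mask lost efficacy. Check an untreated tumor too, gating out host lymphocytes, since expression can change in mice. If a target is present, replace that antibody group with mice genetically lacking the population, given blank or active gel, though their immunity also develops differently.

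3. Set up five groups of ten: blank gel plus isotype, active gel plus isotype, and active gel plus each depleting antibody. Use the spare mice to rehearse depletion first.

4. Inject 200 µg i.p. in 200 µl sterile, endotoxin-free PBS on days 4 and 5, then twice weekly for about four weeks. Randomize beforehand. This timing lets tumors establish normally before the gel goes in on day 6.

5. Bleed on day 6 and again around day 14, looking for over 90% depletion. Ask the core for CD45, CD3, CD8β, CD4 (clone RM4-4) and NKp46, because the injected antibodies can hide their own targets from staining.

6. Measure tumors blind every two days, and compare growth and time to humane endpoint against active gel plus isotype. Ten per group is too few to rely on cure rates.

Lost efficacy means that population is required, and partial losses suggest shared work. CD4 depletion may improve control because it also removes regulatory T cells. However, unchanged or improved control leaves a population's role undetermined unless you've excluded direct action on the tumor. If nothing changes and EL4 lacks the targets, macrophages are the next candidate. Flow cytometry on a few tumors about a week after treatment would strengthen your response either way.

Check now that your animal protocol covers the antibodies, since an amendment may be the slowest step.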